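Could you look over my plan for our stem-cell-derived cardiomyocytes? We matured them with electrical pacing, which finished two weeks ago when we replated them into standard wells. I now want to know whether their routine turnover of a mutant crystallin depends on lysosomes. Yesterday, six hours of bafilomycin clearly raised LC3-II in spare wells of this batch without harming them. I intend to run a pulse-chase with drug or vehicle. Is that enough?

Yes, your design fits the question. I would ask for more if you were pacing during drug exposure, because there is some limited evidence that applied current can largely undo the LC3-II rise that signals a bafilomycin block. An unpaced pilot could then mislead you. Your pacing ended two weeks ago, however, and yesterday's wells were in the same state as those you will use, so that pilot applies.

Label the cells, wash, and begin the chase in either bafilomycin at yesterday's dose or matched vehicle. Take a starting sample and several more over six hours, leaving the drug in place. Quantify labeled crystallin as a fraction of the starting signal, including insoluble material so that aggregation is not mistaken for degradation. Keep your usual LC3-II and viability checks, and repeat with independent differentiations.

Slower loss with bafilomycin supports a lysosomal contribution. Unchanged loss argues against a major one, as long as enough crystallin disappears in vehicle for a difference to be detectable.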